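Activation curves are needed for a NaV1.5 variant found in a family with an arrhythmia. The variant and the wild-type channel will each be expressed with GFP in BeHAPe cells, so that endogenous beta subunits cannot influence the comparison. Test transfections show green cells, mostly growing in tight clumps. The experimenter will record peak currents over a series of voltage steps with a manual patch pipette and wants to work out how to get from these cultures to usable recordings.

Each curve comes from one isolated cell sealed tightly to glass, so the clumps must be broken up without spoiling the membrane. Ordinarily one triturates in fresh medium. In BeHAPe cells, both the shear and the fresh medium raise blebs that obstruct gigaohm sealing. The procedure follows from limiting each.

First, replace the medium. Keep a confluent culture in IMDM with 10% serum for an extra week, pass its medium through a 0.22 µm filter and hold it at 4°C. Use this conditioned medium for washing, resuspension and plating.

Second, replace most of the pipetting. A 10 µm pore is about one cell wide, so nylon mesh of that size delivers single cells. Release the cells with Versene 24 hours after transfection, wash, resuspend, sieve immediately and seed sparsely for the next day.

Third, morphology lasts only about 30 minutes in bath solution. Divide the cells among several dishes and transfer each only when ready to patch.

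The evidence is qualitative and strongest for the medium and low shear. Relief is partial, so inspect each membrane before approaching it.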